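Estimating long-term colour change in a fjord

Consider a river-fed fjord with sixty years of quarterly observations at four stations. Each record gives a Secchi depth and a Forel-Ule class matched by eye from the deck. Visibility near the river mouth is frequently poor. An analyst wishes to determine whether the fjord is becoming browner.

Valid-looking colour records can lack classes 12-21 for years despite turbid water. A fitted rise may then reflect either increased use of the Ule set, which contains those classes, or real change.

Remove off-scale values and tabulate, for each year, the samples with Secchi depth at most 2 m and the number of those reaching class 12. If many turbid samples give almost no high classes for years, consult equipment records. Unless these establish the sets used, treat the trend as unresolved and report it with and without the whole period before high classes appear consistently.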